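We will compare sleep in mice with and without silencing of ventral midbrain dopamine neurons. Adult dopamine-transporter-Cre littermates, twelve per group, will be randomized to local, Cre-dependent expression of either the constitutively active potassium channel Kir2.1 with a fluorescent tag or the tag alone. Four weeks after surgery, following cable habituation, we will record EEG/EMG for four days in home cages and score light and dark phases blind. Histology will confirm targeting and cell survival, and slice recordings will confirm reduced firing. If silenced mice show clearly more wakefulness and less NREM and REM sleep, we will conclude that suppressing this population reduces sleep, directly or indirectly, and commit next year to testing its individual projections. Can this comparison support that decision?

Your groups share the Cre genotype, surgery, viral exposure, tag and tether, so none of those should produce a difference between randomized littermates. Prolonged Kir2.1 expression might damage the neurons or fail to suppress them, but your histology and slice recordings address both possibilities.

A less obvious question is whether EEG/EMG identifies sleep equally well in both groups, since blinding cannot correct a change in the signals themselves. Reduced dopamine can make an awake mouse less mobile and slow its EEG, so quiet waking could be scored as NREM. That would seriously complicate a finding of increased sleep. Your decision depends on finding more wakefulness, however, and this error would tend to shrink that effect.

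Errors in the other direction also deserve a look. Rigidity or incomplete muscle atonia could make some REM resemble waking, since both have a low-amplitude EEG. Extra muscle tone would not remove the large slow waves that distinguish NREM, though, and you require a clear loss of NREM as well. To manufacture that whole pattern, silencing would have to make long stretches of sleep look awake in both channels, which runs against the EEG slowing expected from reduced dopamine.

Silencing could also alter feeding, temperature regulation or movement, and four weeks allows downstream circuits to adapt. Any of these might contribute to sleep loss, but they would be consequences of suppressing the population and so fall within your wording of "directly or indirectly." A shift in sleep timing would not be mistaken for a loss, because you record both phases over four days. Twelve mice per group gives reasonable power for a difference of about 1.2 between-animal standard deviations, which suits a decision that requires a clear effect.

So yes, clearly more wakefulness with less NREM and REM would support your conclusion for sustained suppression and justify testing the individual projections. Go ahead with the comparison as designed.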